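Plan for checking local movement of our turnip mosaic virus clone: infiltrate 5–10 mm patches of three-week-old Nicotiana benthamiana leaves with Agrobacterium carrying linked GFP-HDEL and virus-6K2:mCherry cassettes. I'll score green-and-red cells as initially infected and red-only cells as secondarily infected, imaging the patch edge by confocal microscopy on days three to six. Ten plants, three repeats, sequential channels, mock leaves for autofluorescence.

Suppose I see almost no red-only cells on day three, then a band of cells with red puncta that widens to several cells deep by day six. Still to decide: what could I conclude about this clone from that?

I could conclude that the clone replicates and moves from cell to cell in N. benthamiana, with spread becoming detectable after about day three and reaching several cells deep by day six.

The reasoning is that both cassettes arrive on one T-DNA, so directly transformed cells show both colours. GFP-HDEL stays in the endoplasmic reticulum of those cells, whereas the mCherry sequence travels in the viral genome. Because 6K2:mCherry is membrane-anchored, it should not diffuse between cells as free mCherry can, and red puncta fit the replication vesicles that 6K2 induces.

Could red-only cells simply be transformed cells lacking GFP, through truncated T-DNA or silencing? That might explain a few scattered cells within the patch, but not a contiguous band that is nearly absent on day three and then advances outward. Sequential channels and mock leaves cover bleed-through and autofluorescence.

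I will record band depth in cells for each day, treating the plant as the replicate, and report the clone as competent for local movement.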